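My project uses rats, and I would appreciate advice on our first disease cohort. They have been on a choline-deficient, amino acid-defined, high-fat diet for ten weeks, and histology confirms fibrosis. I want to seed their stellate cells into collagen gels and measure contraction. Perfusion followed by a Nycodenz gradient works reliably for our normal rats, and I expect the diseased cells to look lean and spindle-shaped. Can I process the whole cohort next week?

Try one rat first. In mice, this diet can produce persistently contaminated preparations even when chow isolations stay clean. Bacteria probably travel from gut to liver, beyond the reach of sterile technique. Whether rats behave similarly needs checking.

Leave your EGTA flush unchanged, then include penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in the enzymes, washes, gradient and any staining or sorting buffer. Continue antibiotics in the gel medium, as bacteria may persist. Process a normal rat identically, since effects on contraction are unknown, and incubate buffer alone. Inspect everything daily and save both livers for 16S qPCR. Growth only in the diseased sample points to the organ.

Do not select solely for lean cells, either. Mice on this diet yield large, easily damaged cells packed with droplets, which seem to be stellate cells. Look for their green autofluorescence at 488 nm excitation relative to your normal rat, and check desmin alongside CD45 and a rat macrophage marker. Count intact cells by hand before casting the gels.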